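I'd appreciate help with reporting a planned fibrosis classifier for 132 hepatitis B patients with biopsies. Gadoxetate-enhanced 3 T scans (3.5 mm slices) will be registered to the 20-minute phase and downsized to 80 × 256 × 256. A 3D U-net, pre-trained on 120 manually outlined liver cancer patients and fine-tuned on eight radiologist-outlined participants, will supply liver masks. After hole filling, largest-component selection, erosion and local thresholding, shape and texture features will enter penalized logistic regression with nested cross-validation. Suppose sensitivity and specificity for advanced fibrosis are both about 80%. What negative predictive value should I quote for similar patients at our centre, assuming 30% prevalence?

Quote a negative predictive value of about 90%. Among 1,000 similar patients, 300 would have advanced fibrosis and 60 of them would be missed, while 560 of the other 700 would correctly test negative. That gives 560/620, or 90.3%.

One might wonder whether a network trained mostly on cancer patients will outline these livers well enough. It is outlining the same organ, has been fine-tuned on your participants, and erosion trims the edges where errors are likeliest. More decisively, your sensitivity and specificity are measured against biopsy using those very masks, so any cost of imperfect outlines is already included in the 80% figures. Similar patients processed the same way need no further adjustment.

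You could write: "At an assumed prevalence of 30%, the estimated negative predictive value was 90%, based on nested cross-validation." Add a confidence interval from your actual counts, which with 132 patients should be roughly 84–95%. About one in ten patients with a negative result would still have advanced fibrosis.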